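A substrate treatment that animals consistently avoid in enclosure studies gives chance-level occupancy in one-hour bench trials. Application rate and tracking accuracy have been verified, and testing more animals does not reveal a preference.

The likeliest explanation is that one hour is too short. Newly handled animals often freeze or circle the walls, and avoidance may develop only after prolonged contact or when they choose a resting place. More animals won't fix either problem, and even a tight confidence interval around 50% sets no limit on later avoidance, so report these trials as inconclusive beyond the first hour. Run individuals for 24 to 48 hours on their normal light cycle, with infrared recording at night, and analyse occupancy by hour. To save effort, score one position every 15 minutes but keep the full duration.

Check the existing tracks first. Few crossings suggest inactivity, so make sure trials cover the natural active period. Constant circling suggests escape behaviour, which calls for opaque walls and longer acclimation. Normal exploration without preference suggests a delayed response or a missing cue.

If longer trials stay at chance, the bench arena may lack the contrast that animals experience in enclosures. Vapour can spread across a small, closed chamber, so ventilate it and separate the patches. Substrate, moisture and residue age also matter, and you can test these together by bringing in treated and control material from the enclosures.

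Pilot six to eight animals, alongside untreated blanks and a known deterrent. How long your species needs is uncertain, so check that cumulative occupancy has levelled off, then fix the scoring window before the main experiment. If they avoid the deterrent but ignore the enclosure material, the original effect may depend on changes in food or cover. In that case, return to small enclosures with those held equal.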